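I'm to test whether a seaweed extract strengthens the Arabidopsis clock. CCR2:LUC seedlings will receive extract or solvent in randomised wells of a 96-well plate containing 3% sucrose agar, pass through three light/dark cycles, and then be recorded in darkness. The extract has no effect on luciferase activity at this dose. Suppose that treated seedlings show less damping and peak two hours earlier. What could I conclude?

Interference with the enzyme would be most people's first objection, but this dose leaves luciferase alone. I'm more interested in the days before recording, during which I'm assuming that the controls stay unchanged. Living material can decline while it is being kept, and show it only when tested. Melanoma cells from crowded dishes remain viable but later make smaller tumours in mice, probably because they have become more mature.

My solvent controls could be like those cells. An extract that merely prevented their decline would seem to strengthen and advance a normal clock. I could claim only that it changes rhythms after three cycles in wells.

That decline does occur in this assay, though its cause is unknown. Each cycle in the wells adds damping and about an hour of delay, enough to cover my whole two-hour difference.

I'll run solvent and extract with zero to three cycles in the wells, matching age at recording. If treated plants simply stay near the zero-cycle controls while untreated ones worsen, protection is the simpler reading. Then I'll use the shortest stay that allows treatment, equal in all groups. Since about a quarter of three-cycle controls may not fit, I'll report failures and assign each a relative amplitude error of 1 before averaging.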